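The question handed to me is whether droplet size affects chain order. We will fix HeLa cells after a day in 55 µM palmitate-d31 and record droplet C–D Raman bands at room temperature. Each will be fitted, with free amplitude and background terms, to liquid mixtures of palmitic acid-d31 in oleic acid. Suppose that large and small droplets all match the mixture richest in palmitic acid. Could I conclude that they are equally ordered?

The first objection would be that large droplets are brighter, but the free amplitude term keeps brightness from being read as shape.

More telling is that every answer would sit on the last standard. A method that must choose among its references gives that same answer for everything beyond them, however far beyond. Agreement at the edge can therefore come entirely from the calibration.

My last standard is still a liquid, while droplets loaded this way are ordered, with a narrower band at lower wavenumber. Both size classes would be scored as too fluid, and any difference between them could vanish. I couldn't claim equal order, and I certainly couldn't read the matched ratio as their composition.

Nor can I just add more palmitic acid. These two acids fail to reproduce the ordered droplet band at any tested ratio, probably because they stop mixing completely. The series known to cover nearly the whole range in fixed HeLa cells is made from the phospholipids DPPC-d62 and DOPC. I'll prepare DOPC/DPPC-d62 ratios from 0 to 8 in half steps, dry them from chloroform on calcium fluoride, and check about ten positions each.

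Even then my droplets should resemble almost pure DPPC-d62, close to the end of the new scale. So I'll compare residuals and peak positions for the two sizes, report droplets peaking below that reference as out of range, and claim similar order only for those that the series actually reproduces.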